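In younger adults with normal smell, a small head-down saline lavage gives roughly tenfold more LCN15 per unit total protein than a sponge placed in the olfactory cleft under direct view. LCN15 is a protein of Bowman's glands in the olfactory mucosa. The sponge is the tempting choice because placement is precise and its fluid is about sixteenfold richer in total protein. It does collect some olfactory secretion, but neither placement nor protein concentration tells you how much, and LCN15 is usually undetectable on a western blot of sponge fluid at a loading where most lavages give a clear band.

To measure LCN15 relative to total protein, use lavage. With the volunteer face down, knees bent and forehead on the floor, put 1 mL of 37 °C saline into one nostril and leave it for 1 minute. Collect the fluid when they stand, freeze it in liquid nitrogen and store it at −80 °C. Workable amounts for lavage are 1.82 µg of protein per western lane, or dilution to 2.5 µg/mL total protein for ELISA. Sponge fluid diluted that far can fall below the lowest ELISA standard.

The advantage lies in the ratio. Per millilitre, lavage holds no more LCN15 than cleft sponge fluid, and its dilution is unknown, so use a sponge if you need undiluted mucus. Normalising removes that dilution but leaves the result sensitive to protein from other sources.

Saline may reach deep olfactory mucosa better than a sponge does, but this is unproven. The sponge procedure could instead draw in background protein or retain LCN15. An LCN15-rich lavage does contain olfactory secretion, but its enrichment over a nostril sponge mixes site with method. To compare sites, collect both samples the same way. Healthy people vary widely, values tend to be lower after age 50, and an occasional lavage gives no clear band, so do not assume that a low value means poor posture or failed collection.

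Lavage gives measurable LCN15 in older adults and people with unexplained smell loss, but its advantage over a sponge is unproven in those groups, in inflamed or blocked noses, and for other gland products. In these cases, start with lavage and run a small pilot. In three or four people like those you will sample, take a lavage from one side and then a 10-minute cleft sponge from the other. Measure your target per unit total protein, diluting each sample to fall within the standard curve. If one method is several-fold richer in most people, use it. Otherwise, choose the more convenient one and use it throughout.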